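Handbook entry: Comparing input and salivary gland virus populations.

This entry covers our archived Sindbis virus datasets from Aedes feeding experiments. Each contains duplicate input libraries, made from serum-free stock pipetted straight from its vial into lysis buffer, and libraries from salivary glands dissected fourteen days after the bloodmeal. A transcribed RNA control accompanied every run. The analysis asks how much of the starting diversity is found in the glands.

1. Read how the input was collected, because this determines whether it needs extra scrutiny. RNA recovered from a bloodmeal can carry surplus low-frequency G>U calls, probably from oxidation, and must have its substitution spectrum compared with those of mosquito samples. Our input went directly from vial to lysis buffer without meeting blood. Use it as the baseline, with no correction for blood damage.
2. Trim and align the reads, then subsample to a common depth, since deeper libraries reveal more rare variants.
3. Call variants separately in each library. Set the detection threshold from the RNA control, which captures errors from reverse transcription, amplification and sequencing. Treat G>U like any other substitution, because removing it would discard real variation.
4. Calculate 1 − Σp² at each site, where p is each allele's frequency. Average over sites covered in all libraries so that the values describe the same region.
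5. Report each gland's difference from its input, treating the mosquito as the replicate because each is a separate infection.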